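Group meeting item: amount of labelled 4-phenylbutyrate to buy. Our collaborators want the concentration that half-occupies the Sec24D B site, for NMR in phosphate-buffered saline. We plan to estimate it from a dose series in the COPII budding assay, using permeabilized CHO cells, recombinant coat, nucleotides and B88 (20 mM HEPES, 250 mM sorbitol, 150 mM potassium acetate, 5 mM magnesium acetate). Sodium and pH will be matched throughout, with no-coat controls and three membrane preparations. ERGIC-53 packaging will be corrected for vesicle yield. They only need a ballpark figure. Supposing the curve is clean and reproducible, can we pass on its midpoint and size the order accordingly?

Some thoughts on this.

Matching sodium and pH removes two ways a millimolar sodium salt could mimic inhibition, and correcting for vesicle yield handles general damage to budding. The no-coat controls cover membrane fragmentation. Competition with cargo and binding to membranes could separate the midpoint from the dissociation constant, although modest shifts would be tolerable for a ballpark figure.

What else could occupy the site? The B site recognises export signals such as the C-terminal hydrophobic residues of ERGIC-53, partly by holding their terminal carboxylate against basic residues. Phenylbutyrate imitates that arrangement with a ring and a carboxylate. Your B88 contains 160 mM acetate, counting the magnesium salt, and acetate is itself a small carboxylate. Your collaborators' saline has none.

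Acetate should bind far more weakly, but at that concentration it needn't bind well. Purely for illustration, a dissociation constant of 20 mM would raise the apparent phenylbutyrate constant ninefold. Successful ERGIC-53 packaging wouldn't exclude this, because an oligomeric cargo can engage the assembled coat through several contacts. Every control and all three membrane preparations share the buffer, so the curve could be clean, reproducible and displaced. That same multivalency also means half packaging need not correspond to half occupancy.

I don't know acetate's affinity, so this is a plausible risk of unknown size. I would expect it to make you overestimate the concentration needed in saline, and therefore overbuy.

I wouldn't pass on the midpoint as the half-occupancy concentration. Have the collaborators titrate cheap unlabelled phenylbutyrate against purified Sec24D in their own phosphate-buffered saline, using a direct binding readout, and size the labelled order from that.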